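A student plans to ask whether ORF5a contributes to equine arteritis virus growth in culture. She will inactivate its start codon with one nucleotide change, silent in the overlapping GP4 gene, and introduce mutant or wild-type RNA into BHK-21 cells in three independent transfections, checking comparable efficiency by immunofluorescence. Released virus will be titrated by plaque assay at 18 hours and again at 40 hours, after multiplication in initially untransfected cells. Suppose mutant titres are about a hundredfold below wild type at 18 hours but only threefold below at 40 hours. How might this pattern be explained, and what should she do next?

Suppose we conclude that ORF5a only speeds early growth and matters little later, and that turns out to be wrong. Immunofluorescence told us that similar numbers of cells received working RNA, and the plaque assay counted infectious particles. Neither told us whether the virus at 40 hours was still the mutant.

Only one nucleotide separates it from wild type. In vitro transcription and viral replication each make errors at very roughly one in ten thousand to one in a hundred thousand positions, so a large transfected population will probably contain revertants. Could they catch up in time? With a replication cycle of roughly eight to twelve hours, we have several rounds by 40 hours. If the hundredfold early deficit reflects an advantage in each round, two or three rounds could bring a rare revertant to dominance. Independent transfections would not protect us, because the same selection operates in each.

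We also need to consider a ceiling. Wild type may exhaust the cells and plateau, or lose infectivity in the medium, while a true mutant continues to accumulate. That could close much of the gap, especially if the wild-type titre barely rises after 18 hours and the monolayer is destroyed. It can also operate alongside reversion, giving revertants time to catch up.

Our best reading is that the mutation substantially impairs infectious virus production, with the 18-hour comparison being the more trustworthy. The late recovery probably includes revertants, helped by the wild-type plateau, so it cannot show that ORF5a is dispensable. She should sequence the region from both harvests of every transfection and compare plaque sizes. A restored start codon with wild-type-sized plaques would establish reversion, whereas a retained mutation with small plaques would favour slow growth towards a ceiling. She should then repeat with a more stable knockout carrying several changes that preserve the overlapping proteins, sampling earlier and verifying the recovered sequence.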